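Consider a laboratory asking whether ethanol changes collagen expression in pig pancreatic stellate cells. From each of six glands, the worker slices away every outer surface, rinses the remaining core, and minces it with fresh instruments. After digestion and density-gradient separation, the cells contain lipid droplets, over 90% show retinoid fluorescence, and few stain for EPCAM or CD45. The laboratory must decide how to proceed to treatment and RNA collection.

Most workers would accept the routine checks and set up a paired treatment experiment, and here that is the right choice.

Those checks can mislead when the organ's covering enters the digest, as it does when a whole mouse pancreas is minced. Surface mesothelial cells can travel with stellate cells through the gradient and pass the retinoid, lipid-droplet, FABP4, EPCAM and CD45 checks. Limited evidence suggests that they can make up roughly a third of a mouse preparation. Such preparations need Msln, Upk1b and GPM6A measured against Dpt and SCA1, followed by SCA1 selection if mesothelium is appreciable.

In this example, however, every outer surface was removed before digestion. The mesothelium went with the trimmings, so an extra sort would cost cells and risk activating them for no benefit. The ordinary procedure applies.

1. Record viability, the retinoid-positive fraction, and the EPCAM and CD45 fractions for each isolate.
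2. Divide each animal's cells between ethanol and control wells at equal density, using the same medium and serum lot.
3. Begin treatment at the same culture age for all animals, because stellate cells activate on plastic. Repeat the routine checks on a spare well that day.
4. Limit ethanol evaporation, and keep control wells on a separate plate so that they do not absorb the vapour.
5. Harvest both conditions together, confirm viability, and check RNA quality.
6. Measure COL1A1 and ACTA2 by qPCR alongside reference genes that are stable under treatment.
7. Subtract the reference Ct from the target Ct, then compare treated and control values within each animal, counting each pig as one replicate.

A consistent difference can be reported as a response of the cultured stellate cells to ethanol.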